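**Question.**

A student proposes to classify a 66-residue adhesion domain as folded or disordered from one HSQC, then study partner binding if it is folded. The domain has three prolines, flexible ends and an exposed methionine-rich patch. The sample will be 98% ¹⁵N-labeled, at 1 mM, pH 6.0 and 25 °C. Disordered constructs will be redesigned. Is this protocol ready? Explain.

**Model answer.** Losing amide signals through rapid exchange with water is a common concern, but pH 6.0 keeps it modest. The weakness is reliance on one high concentration of a molecule with an adhesive surface. When molecules pack together, extra material can mean less detectable signal. In dye-displacement assays, soap-like compounds can appear to bind bacterial lipids less at higher doses, probably because the dye becomes trapped and dimmed in clusters.

Here, aggregates would silence the ordered core through slow tumbling, while the flexible ends would still give peaks at 7.8–8.5 ppm. The error runs toward disorder, and a usable construct could be abandoned.

The protocol needs two additions. First, since a coil-like HSQC can belong to a folded domain that aggregates, such a result must be repeated before redesign. Use about 20 μM protein, many more scans and increasing CHAPS up to about 10 mM. Choose the mildest condition approaching the expected 62 backbone peaks, and accept a probable fold if many are dispersed.

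Second, detergent could conceal an interaction, so binding must also be tested without it. Add a slight excess of unlabeled domain to ¹⁵N-labeled partner, with a nonbinding domain as a control. Measure intensities as well as shifts, because attachment to an aggregate can erase the partner's peaks.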